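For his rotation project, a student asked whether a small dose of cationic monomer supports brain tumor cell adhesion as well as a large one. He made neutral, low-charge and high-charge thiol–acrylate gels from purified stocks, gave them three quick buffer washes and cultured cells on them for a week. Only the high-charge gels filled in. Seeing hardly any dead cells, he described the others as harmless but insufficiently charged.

Unattached cells wash away, so scarce dead cells cannot show that these gels were clean. Quick washes may leave material that discourages colonization unless charge is high, although that mechanism remains unconfirmed. He should recast all three formulations, dialyze half the discs in daily changes of water for several days, and time the quickly washed half for the same seeding. After identical disinfection and a week of culture, he should compare live densities. Low-charge and neutral gels may improve severalfold. If they close the gap, the cells never needed the larger dose.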